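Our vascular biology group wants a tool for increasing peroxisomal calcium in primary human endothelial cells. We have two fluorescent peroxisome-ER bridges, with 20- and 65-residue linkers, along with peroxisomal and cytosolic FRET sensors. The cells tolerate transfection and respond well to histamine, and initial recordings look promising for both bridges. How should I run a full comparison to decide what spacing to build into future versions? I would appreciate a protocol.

A side-by-side test at equal expression won't settle this. Native ACBD5 contacts can make both bridges look effective even if only one can restore uptake when those contacts are lost. The linker can also change how much bridge reaches peroxisomes and where they sit. Steps 1 and 3 therefore matter most.

1. Set up six groups by pairing each bridge and a non-bridging control with either control or ACBD5 siRNA. Deliver siRNA 72 hours ahead of imaging, and bridge and sensor plasmids 24 hours ahead.

2. Immunoblot for ACBD5 and track peroxisomes at 50 ms intervals. Detached organelles should move faster. Do this before adding histamine, which can slow them.

3. For every cell, quantify the fraction of bridge fluorescence on peroxisomes and their distance from the nucleus. Match the constructs on peroxisomal signal, within the range they share. Otherwise, poor delivery can pass for poor spacing.

4. Trigger ER release with 100 µM histamine in calcium-free buffer. After recovery, add 1 mM calcium to follow entry across the plasma membrane. Knockdown should weaken the first peroxisomal response and mostly preserve the second.

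5. Report resting ratio, peak and rise, calculated as peak minus the preceding baseline. Bridges can lower the resting ratio, so a bigger rise may not give the higher calcium you want. Repeat with your cytosolic sensor.

6. Test the bridge-by-depletion interaction, with independent transfections as replicates. Check whether differences remain among cells with similar targeting and peroxisome position.

7. Credit spacing only if electron microscopy shows different gaps while targeting, position, contact extent and cytosolic responses are comparable. Failing that, conclude only that one construct performs better.

This approach rests on sparse HeLa evidence, and the matching has not been validated. Linker rigidity or exclusion of channels from tight gaps could also contribute. Estimate effect sizes in a small endothelial pilot before committing to the full design.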